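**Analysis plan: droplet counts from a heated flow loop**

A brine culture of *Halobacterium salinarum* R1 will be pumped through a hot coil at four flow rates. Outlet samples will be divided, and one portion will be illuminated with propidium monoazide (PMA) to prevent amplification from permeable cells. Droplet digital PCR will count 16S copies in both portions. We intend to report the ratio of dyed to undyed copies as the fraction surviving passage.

Most analysts would dye the outflow directly and choose the short amplicon usual for droplets. In qPCR, standard treatment in brine leaves heat-killed R1 only weakly suppressed. If that carries over to droplets, dead cells will yield positives and exaggerate survival.

We will therefore adopt the preparation that works for qPCR, where reduced salt succeeds only with both EDTA and a long target. Cells will be gently transferred to 2 M NaCl, 25 mM KCl and 15% sucrose, incubated with 5 mM EDTA for 10 minutes, and split for treatment with or without 50 µM PMA. Ten minutes of darkness will precede 40 minutes of 470 nm light on ice. The 16S target will be 579 bp.

Its performance in our droplets needs confirming, so live cells, killed cells (70°C, 10 minutes) and known mixtures will run first. Poisson-corrected copy ratios should be near 1 for live cells and about 0.001 or less for killed cells, equivalent to ten qPCR cycles. Live/dead staining of outlet cells before transfer and after EDTA will screen for handling damage. We will compare flow rates once these checks pass.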